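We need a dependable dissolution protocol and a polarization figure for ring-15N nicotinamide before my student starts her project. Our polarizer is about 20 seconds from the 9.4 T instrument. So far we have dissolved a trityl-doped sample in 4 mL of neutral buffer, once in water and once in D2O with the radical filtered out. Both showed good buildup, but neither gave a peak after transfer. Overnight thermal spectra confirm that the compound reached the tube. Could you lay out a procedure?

The decisive change is to transport the sample in ordinary water at pH 12–13. At neutrality, the low-field T1 is indirectly estimated at 2–3 seconds, so exp(−t/T1) leaves roughly a thousandth or less after your trip. Filtration and D2O do not prevent this. Nor is it enough to clear the ring pKa of 3.35, because the lifetime continues to grow many pH units higher.

1. Polarize in a trehalose glass with 29 mM trityl and 0.5 mM gadolinium. Put no base in this concentrate, since prolonged contact converts nicotinamide to nicotinate. Very little converts during a brief transfer.

2. Prepare the solvent from ordinary water, 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, adjusted to pH 13. Expect poorer T1 and polarization if you substitute D2O.

3. Do a practice dissolution and confirm that the collected liquid reads pH 12–13.

4. Take the alkaline sample straight to the spectrometer. No protective additive or transfer magnet is required.

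5. Record it as it is, if you can. If you must neutralize, add pretitrated acid at the magnet just before acquisition. Mix fast and completely, because uneven mixing gives two resonances and a few seconds in the stray field can destroy most of the signal.

6. Look near 300 ppm. Correct the fitted decay with 1/T1 = 1/T1obs + ln(cos α)/TR, where α is the flip angle and TR the repetition time. Expect around half a minute.

7. Calculate polarization against a thermal reference, including the nicotinate that forms meanwhile, about 1.8 ppm upfield. Omitting it inflates your answer. Something near 10% is plausible.

If the peak is still missing, recheck pH first. If T1 is short, try 8 mL of solvent, which may help for unclear reasons.

This procedure rests on limited evidence, and other groups' results are mixed. Have your student alternate neutral and alkaline runs before adopting it.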